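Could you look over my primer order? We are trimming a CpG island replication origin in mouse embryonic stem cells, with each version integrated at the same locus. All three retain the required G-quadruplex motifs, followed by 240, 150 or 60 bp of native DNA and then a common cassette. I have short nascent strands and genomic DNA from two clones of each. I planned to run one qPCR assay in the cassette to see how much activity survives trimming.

Order three pairs, because each deletion pulls your cassette assay closer to the motifs. Nascent strands form a peak even when they are a kilobase long, and a move of under 200 bp can change the signal about twofold. Trimming could therefore look beneficial, or a real loss could be hidden.

Count downstream along the G-rich strand from the 3′ end of the last required motif, and put every amplicon midpoint at one distance, within about 20 bp. If you choose 330 bp, your midpoints belong 90, 180 and 270 bp into the cassette, from longest construct to shortest. Check that each pair is insert-specific.

Calibrate each pair on that line's genomic DNA. Normalise to a strong endogenous origin in the same preparation, allowing for copy number, and measure background about 5 kb away.

Then run all three pairs on all six clones and plot enrichment against distance. Overlapping profiles suggest that activity survived. If a profile shifts or broadens, one amplicon cannot rank it. The twofold estimate rests on little evidence, so trust your own curves.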